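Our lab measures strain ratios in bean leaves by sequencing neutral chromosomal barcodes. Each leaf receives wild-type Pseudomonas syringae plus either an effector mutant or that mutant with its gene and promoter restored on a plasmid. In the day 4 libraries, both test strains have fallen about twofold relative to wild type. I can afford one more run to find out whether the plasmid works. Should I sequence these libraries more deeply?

Spend the run on harvests extending well into the population plateau. Plasmid rescue can emerge much later than the defect, and extra reads cannot reveal rescue that hasn't happened yet. Sample both mixtures on days 4, 7 and 14, choosing the last as primary beforehand. Divide each test/wild-type read ratio by its inoculum ratio and compare the logs. Rescue requires the complemented strain to exceed a mutant that is still impaired that day. Evidence for this schedule is thin, so check it against your own growth curve.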